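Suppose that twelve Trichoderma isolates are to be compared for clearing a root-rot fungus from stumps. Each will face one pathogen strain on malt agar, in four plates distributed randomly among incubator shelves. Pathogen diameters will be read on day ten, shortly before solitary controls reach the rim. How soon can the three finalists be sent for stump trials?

Shelf temperature is the familiar concern, but randomisation keeps it from systematically favouring any isolate. The date depends more on the fact that every reading is taken with the opponent still present. Under those conditions, an organism that is merely held back can look just like one that is dead. A shortlist drawn up on day ten might thus omit the isolates best able to eliminate the fungus. For this pairing, that possibility needs testing.

Schedule a second incubation, allowing about two more weeks if the pathogen is slow. Use at least two pathogen strains, because one may survive what kills another. Include a non-antagonistic neighbour and the pathogen paired with itself, as both can reduce growth. After measuring, transfer equal plugs of pathogen mycelium from every plate to fresh agar, and compare regrowth with the solitary controls. Record what emerges, since Trichoderma carried on a plug makes the result ambiguous. Only then choose finalists, on regrowth and inhibition together.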